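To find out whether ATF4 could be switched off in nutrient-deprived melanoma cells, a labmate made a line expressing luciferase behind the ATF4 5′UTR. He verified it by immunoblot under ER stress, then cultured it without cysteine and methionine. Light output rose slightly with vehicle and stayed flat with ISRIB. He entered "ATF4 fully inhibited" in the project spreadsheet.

That entry could label cells with elevated ATF4 as fully inhibited. During this starvation, ISRIB can flatten the weakly induced reporter while only partly lowering the protein, despite agreement under ER stress. Whether melanoma cells behave this way needs checking.

He should collect luminescence and immunoblots simultaneously from fed, starved and tunicamycin-treated cultures, each with and without ISRIB. For each readout, inhibition is (stressed − stressed with ISRIB)/(stressed − unstressed), provided induction clearly exceeds noise. He should enter both values and let the immunoblot determine what he says about ATF4.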